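When does the apparatus become part of the sample? Imaging researchers test scanners with narrow plastic tubes of the dye indocyanine green. Sometimes they see a ring where a filled disc should be, along with a shifted spectrum. The dye has probably gathered and clumped on the wall, although the scanner may get the blame.

Environmental scientists meet something similar when they put a sand bed beneath a soil column. The pollutant PFOS collects wherever air meets water between the drained grains, so little emerges at first and leaching is underestimated. Both setups offer a great deal of interface to a little dissolved material.

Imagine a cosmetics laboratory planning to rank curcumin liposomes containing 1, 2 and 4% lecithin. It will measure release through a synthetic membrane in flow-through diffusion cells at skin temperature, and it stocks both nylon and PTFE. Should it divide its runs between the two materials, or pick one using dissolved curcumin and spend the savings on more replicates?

A membrane is another supposed bystander with an enormous surface, and whatever adheres there reaches the detector late or never. Its pores resemble the tube wall, and its position downstream recalls the sand. With quercetin, another poorly soluble compound, nylon can make lipid-rich vesicles look misleadingly slow, probably by holding on to them. For curcumin this is only a suspicion, but it could earn the 4% product a false claim of sustained release.

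The laboratory should use both materials. Membranes that agree on dissolved compound can disagree on the order of formulations, and can themselves produce a reassuring gap between the two. Test every product, especially the richest, in about six cells per material, matching pore sizes and confirming that the medium wets PTFE. Record the rate, the initial delay and the curcumin extractable from each membrane with ethanol. Discard a material that is slower, delays longer and retains more.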